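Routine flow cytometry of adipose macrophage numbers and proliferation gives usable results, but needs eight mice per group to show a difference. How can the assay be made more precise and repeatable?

Start with tissue preparation, which usually adds more variation than the cytometer. Take the whole of the same depot, remove lymph nodes, weigh it and mince consistently. Use one collagenase lot at a fixed ratio, such as 1 mg/mL in 10 mL per gram, shaking for 30 minutes at 37°C.

- Add counting beads and report cells per gram and per depot, since percentages shift with other populations.
- Gate live CD45+ CD64+ MerTK+ singlets, excluding eosinophils, neutrophils and monocytes, with Fc block and a titrated master mix. F4/80 also marks monocyte-derived dendritic cells, which may supply much of the proliferation signal in cold-exposed brown fat. Back-gate cycling F4/80+ cells onto CD64, MerTK, CD11c and MHCII once to check your depot.
- Measure proliferation with EdU, about 25 mg/kg intraperitoneally three hours before collection, at a fixed time of day. It usually gates more cleanly than Ki67.
- Aim for 400 EdU+ macrophages, which gives about 5% counting error.
- Balance groups across cages and processing days, and include a frozen reference sample in each run.

To find where precision is lost, split minced fat from three or four mice into duplicate digests, then stain each in duplicate. Disagreement between digests points to preparation, while disagreement between stains points to handling or acquisition. If both agree, the variation is biological, and eight mice is reasonable. Matching age and sex and adjusting for baseline weight will then help most.

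In obese fat, check sections too, because lipid-laden macrophages can float away with the adipocytes.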